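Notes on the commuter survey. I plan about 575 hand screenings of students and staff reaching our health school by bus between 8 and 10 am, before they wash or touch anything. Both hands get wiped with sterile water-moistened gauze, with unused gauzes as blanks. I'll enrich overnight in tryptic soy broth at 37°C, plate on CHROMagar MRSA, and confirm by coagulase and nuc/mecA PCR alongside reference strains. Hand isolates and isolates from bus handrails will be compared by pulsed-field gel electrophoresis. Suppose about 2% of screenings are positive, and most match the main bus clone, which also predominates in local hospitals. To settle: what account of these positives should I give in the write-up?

The detail that stands out is who is being sampled. Students and staff at a health school often spend time on wards, and the main bus clone is also the main hospital clone. Someone carrying it in their nose could put it on their own hands without ever touching a contaminated rail.

Could that explain enough positives to matter? Two per cent of 575 is about 12, with a 95% interval of roughly 1 to 3.5%, or wider if people are screened repeatedly. MRSA carriage among people with healthcare contact is commonly around one to a few per cent. Not every carrier has positive hands, but enrichment detects very few cells, so existing carriage could account for a large share, possibly all. One or two carriers screened repeatedly could also supply several positives.

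My controls don't resolve this. The blanks check for contamination, and coagulase and PCR confirm identity. PFGE shows relatedness, but I would expect a match whether the organism went from rail to hand, from hand to rail, or reached both separately from hospitals. Sampling on arrival excludes pickup inside the school that morning, but says nothing about hands before boarding.

To test acquisition, I should sample the same people before boarding and on arrival, take nasal swabs, and record participant codes and recent clinical contact. A comparison group who walk or drive would give the background rate. Hands turning positive during the journey in non-carriers would support pickup in transit, especially if sequencing linked the isolates to that vehicle.

With the present design, the write-up should say: "MRSA was recovered from about 2% of hand screenings of arriving bus commuters. Most isolates belonged to the clone predominating on buses and in local hospitals. Acquisition from buses is plausible, but could not be distinguished from existing carriage or other exposure."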